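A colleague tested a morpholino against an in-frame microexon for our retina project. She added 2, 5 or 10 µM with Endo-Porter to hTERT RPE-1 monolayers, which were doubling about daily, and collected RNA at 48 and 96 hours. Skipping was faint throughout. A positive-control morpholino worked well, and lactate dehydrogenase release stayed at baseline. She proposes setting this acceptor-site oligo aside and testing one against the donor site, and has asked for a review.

A skipped band appears when morpholino reaches the nucleus, blocks splicing of new transcripts, and those transcripts replace the older RNA. Its strength depends on how well the oligo works and how much remains in each cell.

In mature retinal organoids, that band can strengthen over several weeks, possibly because entry is slow and nondividing cells retain the oligo. A faint early result there would justify waiting and repeating a low dose. Her cells, however, form a monolayer that doubles daily. They are directly exposed to the medium, and each division dilutes the oligo they have taken up. Two to four days is an appropriate window, and waiting a month would be expected to weaken the signal. The positive control also shows that delivery works. Her reading is sound, and she should proceed as follows.

1. Seed fresh cells at the density used before, and keep the Endo-Porter conditions unchanged.
2. Apply the donor-site oligo at 2, 5 and 10 µM in replicate wells. Include a negative-control oligo at matching concentrations, the positive control and untreated cells.
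3. Collect RNA at 48 and 96 hours, checking cell appearance and lactate dehydrogenase release at both times.
4. Run RT-PCR with primers in the flanking exons, stopping before amplification plateaus. Resolve the products well enough to see the small size difference.
5. Work out percent skipping as 100 × skipped / (skipped + full-length), and compare it with the negative control from the same harvest.
6. Sequence the shorter product, and use quantitative PCR to measure both exon-containing and total transcript.
7. Adopt the lowest concentration that gives adequate skipping without toxicity.

If the donor-site oligo also performs poorly, she should check that both oligos match the target in this cell line and then consider another binding site.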